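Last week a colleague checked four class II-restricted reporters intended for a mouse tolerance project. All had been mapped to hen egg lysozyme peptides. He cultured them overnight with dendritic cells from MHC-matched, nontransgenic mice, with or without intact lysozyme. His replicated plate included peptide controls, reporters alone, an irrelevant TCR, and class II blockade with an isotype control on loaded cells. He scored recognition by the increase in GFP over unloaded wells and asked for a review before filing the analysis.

His scoring is appropriate. An unloaded well becomes a doubtful reference when the presenters synthesize the antigen, because they may stimulate a specific TCR before loading and conceal its response to added protein. That would deserve attention with a ubiquitous self protein, or with dendritic cells expressing a hen lysozyme transgene. These cells came from nontransgenic mice and cannot make the hen protein. A monocyte comparison and extra blockade of unloaded wells are therefore unnecessary for that purpose.

He should finish in the ordinary way. For each reporter, he should subtract the mean unloaded percentage of GFP-positive cells from the mean loaded percentage, then compare the difference with a cutoff based on replicate spread and the irrelevant TCR. An increase that clears the cutoff and falls with blockade, relative to isotype, supports recognition of processed lysozyme. The reporter-only wells will reveal any tonic signaling.

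Any line that responds only to peptide can be recorded as recognizing a poorly processed epitope, as long as its baseline is low and intact lysozyme stimulated another line.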